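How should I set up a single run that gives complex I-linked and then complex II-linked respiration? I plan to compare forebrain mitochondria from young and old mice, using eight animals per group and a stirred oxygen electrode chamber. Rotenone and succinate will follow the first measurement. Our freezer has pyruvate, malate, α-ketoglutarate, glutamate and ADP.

Best answer: Your second measurement inherits the liquid from your first. When a working system sits in its own output, that output can come to govern the response and flatten real contrasts. Breast cancer cells left for days in one medium barely respond to estradiol, probably because their secretions collect. Extra hormone doesn't help, but daily replacement does.

Your counterpart to those secretions is probably oxaloacetate, a strong complex II inhibitor. If it lingers, succinate rates will read low, and you could miss an effect of age.

Rotenone alone won't protect you. In mouse brain mitochondria, starting with α-ketoglutarate and malate costs around 40% or more of the later succinate rate, compared with glutamate and malate. Glutamate lets aspartate aminotransferase remove oxaloacetate, whereas α-ketoglutarate pushes the other way.

So leave α-ketoglutarate in the freezer. Use 10 mM glutamate with 2 mM malate, add 2 mM ADP and 10 mM pyruvate, and take your first rate. Then add about 1.5 µM rotenone and 10 mM succinate for the second, titrating both to confirm that they suffice.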